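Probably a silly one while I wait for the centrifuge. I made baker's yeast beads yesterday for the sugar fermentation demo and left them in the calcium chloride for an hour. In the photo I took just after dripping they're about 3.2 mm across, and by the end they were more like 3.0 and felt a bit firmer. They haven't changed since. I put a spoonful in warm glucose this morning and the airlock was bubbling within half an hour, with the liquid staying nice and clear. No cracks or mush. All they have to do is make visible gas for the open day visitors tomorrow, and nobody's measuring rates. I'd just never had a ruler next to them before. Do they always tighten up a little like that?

Yes, calcium alginate beads normally tighten a little as they cure. The outside of each drop sets almost instantly, then calcium diffuses inward and links more of the alginate chains, drawing them together and squeezing out some water. Going from 3.2 to 3.0 mm is about 6% in diameter, which is quite ordinary, and the extra firmness comes from the same process. Bubbling within half an hour and clear liquid tell you that the yeast is active and staying put, so there is nothing to change.

Keep the rest covered and damp in the fridge overnight. Tomorrow, start them in fresh 5 to 10% glucose at 30 to 35 °C about an hour before the visitors arrive, because the liquid has to saturate with carbon dioxide before it bubbles steadily. If things slow down in the afternoon, swap in fresh warm glucose.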